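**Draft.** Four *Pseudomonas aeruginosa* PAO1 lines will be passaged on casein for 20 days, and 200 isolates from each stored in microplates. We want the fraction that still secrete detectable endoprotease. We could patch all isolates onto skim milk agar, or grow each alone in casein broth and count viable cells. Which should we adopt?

**Comments.** The plate offers a quick sign of activity, and such signs mislead when the conclusion concerns something further downstream. Thawed stem cells, for example, can pass a next-day viability stain and still fail days later. Likewise, rpoS mutants make normal halos while cheating on a secreted aminopeptidase, which is why counting cooperators also takes a growth test on N-acetyl-L-glutamate as sole nitrogen source.

Those mutants may well arise here. But you are asking about endoprotease, which they do secrete, so scoring them positive is correct. Growth in broth would confuse that trait with other requirements. Choose the plates.

1. Patch fresh colonies onto quarter-strength LB agar with 4% skim milk, including wild-type and lasR controls.
2. Incubate at 37°C for 18 hours.
3. Report the fraction with halos as endoprotease-positive.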